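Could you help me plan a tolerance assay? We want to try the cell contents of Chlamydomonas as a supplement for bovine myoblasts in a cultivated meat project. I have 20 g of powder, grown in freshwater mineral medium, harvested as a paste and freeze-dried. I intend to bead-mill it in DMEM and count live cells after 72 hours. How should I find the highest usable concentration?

The most useful change is to wash the powder before milling. Medium trapped in the paste dried onto your algae, and freshwater recipes leave residues too. After milling, you cannot centrifuge or filter these away from the dissolved cell contents. They could hold your usable dose down slightly or by a factor of hundreds, and a normal osmolality reading would not rule that out.

1. Bring 1 g of powder to 10 mL with DMEM, which is isotonic. Invert gently so the algae stay intact.
2. Use the slowest spin that gives a pellet, and keep the liquid.
3. Wash once more in fresh DMEM, keeping that liquid separately.
4. Make up to 10 mL and bead-mill at 4°C until microscopy shows broken cells. Mill an unwashed portion for comparison.
5. Clear beads and large fragments at 200 × g for 10 minutes. Faster spins or filters may strip out lipophilic components. Freeze aliquots at −70°C.
6. Expose myoblasts to both extracts for all 72 hours, using tenfold dilutions from 1% to 0.0001%, followed by closer steps around the limit. Concentration in % w/v is 100 × starting grams ÷ millilitres of homogenate ÷ dilution factor, so your stock diluted 100-fold is 0.1%.
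7. Apply the saved liquids at the same powder-equivalent doses. If they harm cells and the washed extract is better tolerated, you have removed something harmful. Add another wash if the second remains toxic.
8. Measure protein and pigment in washes and extracts. Drying can make algae leaky, and an emptied extract would seem mild as well.
9. Work at around half the washed extract's limit and verify viability there.

Support for this approach is thin and rests on short exposures, so three days may require lower doses. The harmful material may be salts or may include algal compounds. If readily soluble nutrients interest you, include the wash fraction in your growth assays too.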